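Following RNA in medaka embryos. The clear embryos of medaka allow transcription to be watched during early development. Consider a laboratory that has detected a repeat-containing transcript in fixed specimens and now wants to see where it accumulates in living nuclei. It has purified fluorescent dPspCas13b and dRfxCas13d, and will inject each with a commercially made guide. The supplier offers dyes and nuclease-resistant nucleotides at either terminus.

Begin by marking the direct repeat on each guide, and reserve all chemistry for the opposite terminus. The free spacer end is 5′ in PspCas13b guides and 3′ in RfxCas13d guides. Give its three terminal nucleotides 2′-O-methyl phosphorothioate groups. For a visible PspCas13b guide, add 5′ Cy3, which is also beneficial alone. State explicitly that the repeat must remain native.

The symmetrical protection familiar from Cas9 overlooks how Cas13 holds its guide. The protein recognizes the repeat, and a dye on that end can leave a brightly fluorescent RNA that labels nothing. Chemistry on the spacer end generally improves signal-to-noise, and some orthologs may show no signal without it.

These rules come from limited zebrafish work, do not condemn every repeat modification, and need separate testing in medaka. Start with about 1 nL of preassembled complex, at 5.6 µM protein and 8.4 µM guide, in one-cell embryos. Compare modified, unmodified and non-targeting guides by nuclear spot contrast in the protein channel. Disregard large nucleolar bodies, and accept a design only after single-molecule FISH confirms its puncta.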